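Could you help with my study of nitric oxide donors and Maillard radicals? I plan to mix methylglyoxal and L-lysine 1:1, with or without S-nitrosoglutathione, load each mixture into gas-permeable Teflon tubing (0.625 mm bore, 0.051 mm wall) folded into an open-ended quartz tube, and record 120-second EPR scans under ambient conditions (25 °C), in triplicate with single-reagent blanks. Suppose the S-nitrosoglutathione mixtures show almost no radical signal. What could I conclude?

A missing signal is informative only if methylglyoxal and lysine give a clear one without the donor. Their reaction produces a dialkylimine cation radical and the methylglyoxal semidione anion, whose levels reflect a balance between formation and removal.

The tubing affects that balance because it supplies oxygen as well as holding the sample. A 0.051 mm permeable wall offers little resistance, and the open quartz tube keeps air available. Diffusion across the 0.31 mm radius takes roughly tens of seconds, less than one scan, so oxygen is replaced as the reaction consumes it. Oxygen readily oxidises the semidione, producing superoxide that can remove further radicals. A sealed capillary could become anoxic, but this sample stays aerated, and both radicals are likely to remain at trace levels even without S-nitrosoglutathione. Single-reagent blanks would not reveal this, since they should be silent anyway.

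The donor also has side effects. Its nitric oxide can escape through the wall or react with oxygen and superoxide, changing the chemistry under study. Its stock may also be acidic enough to slow radical formation by protonating lysine, although matching the final pH readily prevents this.

As planned, the result would not show that S-nitrosoglutathione suppresses Maillard radicals, because the donor-free mixtures will probably be almost silent too. Nitrogen should flow around the tubing from loading through acquisition, with a strong donor-free signal established first and pH-matched mixtures compared at equal times. Switching that control to air would confirm the oxygen effect. Suppression under nitrogen would support an effect of the donor, with glutathione and decomposed-donor controls needed before attributing it to nitric oxide.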